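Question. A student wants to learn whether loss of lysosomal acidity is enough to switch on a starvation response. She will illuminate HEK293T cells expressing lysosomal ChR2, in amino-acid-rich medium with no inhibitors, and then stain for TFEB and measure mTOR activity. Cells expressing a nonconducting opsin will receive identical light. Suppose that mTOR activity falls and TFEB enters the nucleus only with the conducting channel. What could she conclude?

Model answer. Stress from blue light is the obvious objection, but the identically lit nonconducting control answers it. The weak link is that a downstream response is being attributed to an unmeasured change, predicted from one component of an actively maintained system. Adding a conductance beside an ion pump can have a net effect opposite to the leak itself, possibly because escaping charge removes some of the voltage that limits pumping.

Her cells retain V-ATPase activity, and under that condition ChR2 initially acidifies their lysosomes. It nonetheless inhibits mTOR and sends TFEB to the nucleus. The result would thus look exactly as she hoped, while giving no evidence that acidity was lost. She could conclude that the response depends on ion flow through the opsin, but could not separate pH from voltage or calcium.

An opsin's proton permeability does not predict lysosomal pH while the pump runs, and ChR2 alkalinises only when it is blocked, for example by bafilomycin. To obtain the intended rise without inhibitors, she should use lysosomal NpHR3.0, a chloride pump, and stimulate at 594 nm. Whether this moves TFEB is not established, and it too alters other ions. She should coexpress lysosomal pHluorin, image it with dim 488 nm light, and verify brightening over one to three minutes before interpreting either signalling readout.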